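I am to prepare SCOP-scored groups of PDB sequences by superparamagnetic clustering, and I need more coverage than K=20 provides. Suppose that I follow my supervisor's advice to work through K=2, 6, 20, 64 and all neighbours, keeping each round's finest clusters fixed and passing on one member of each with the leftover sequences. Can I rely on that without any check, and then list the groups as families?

I can rely on it for coverage and labelling accuracy, because PDB scored against SCOP is exactly where it works. I should get around 5–10% more sequences than with K=20, at an error rate roughly a sixth to a third lower.

The shortcut of one all-neighbour run does worse. It adds over a third to the errors, and the bulk of that increase comes from sequences that K=20 had already placed, while most entrants get correct labels. I don't need to demonstrate that again before starting.

Calling the groups families is a different claim. Each K might be catching families of a particular size and divergence, but that is unproven, and the procedure might simply preserve small, pure pieces. A majority-label score would look excellent even if one family were cut into five.

So I'll follow the advice, representing each frozen leaf by the member with the smallest summed distance to the rest. Before publishing the list, I'll count the clusters spanned by each known family and merge leaves where needed.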